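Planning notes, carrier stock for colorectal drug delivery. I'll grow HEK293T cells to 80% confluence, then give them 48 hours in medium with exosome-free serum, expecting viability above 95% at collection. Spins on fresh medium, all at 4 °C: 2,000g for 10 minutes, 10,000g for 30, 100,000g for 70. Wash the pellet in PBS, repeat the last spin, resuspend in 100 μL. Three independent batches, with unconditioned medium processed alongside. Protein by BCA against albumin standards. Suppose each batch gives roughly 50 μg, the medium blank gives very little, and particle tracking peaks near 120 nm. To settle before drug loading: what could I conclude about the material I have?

The first thing I would ask is whether the protein came from the cells, since even depleted serum contains lipoproteins and aggregates that can pellet. To explain your yield, these would have to contribute tens of micrograms. Your unconditioned medium went through the same spins and gave very little, so serum carryover is unlikely to be a major part of it.

Fragments of the cells themselves, including endoplasmic reticulum membranes, would escape that control and could be of similar size. For them to dominate, though, you would need substantial cell breakage. You are collecting from cultures above 95% viability, without freezing or homogenising, and clearing at 2,000g and 10,000g before pelleting. Some fragments will remain, but they are likely to be a minor component. A calnexin blot against cell lysate is a reasonable routine check.

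There is also a limit to what the measurements identify. Small vesicles budding from the plasma membrane overlap with endosome-derived exosomes in size and sedimentation, and BCA counts any co-pelleted protein as well. That affects the name and the precision of dosing by protein, but does little to undermine their use as a carrier stock.

You could reasonably conclude that you have a reproducible, cell-derived preparation enriched in small extracellular vesicles, with a size consistent with exosomes. Each batch contains about 50 μg of albumin-equivalent protein, or roughly 0.5 mg/mL before sampling. That is a sound basis for going on to loading trials. Describe it as small extracellular vesicles, record particles per microgram, and complete the usual characterisation with CD63 or CD81, TSG101 and electron microscopy.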